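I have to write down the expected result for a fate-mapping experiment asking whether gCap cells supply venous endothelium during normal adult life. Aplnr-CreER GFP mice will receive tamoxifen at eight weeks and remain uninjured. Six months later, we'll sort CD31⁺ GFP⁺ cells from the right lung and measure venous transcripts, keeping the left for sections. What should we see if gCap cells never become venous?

The argument runs backward from where a label ends up to where it began. That works only if the label started in one place. Any cells marked at the destination on the first day will still be marked later, and will look like new arrivals.

Here the destination is the vein wall. Predicting no venous signal would set me up to call directly labeled venous cells the descendants of capillaries, and to announce a conversion that never occurred.

I should expect GFP in some veins, and probably venous transcripts in the sort, even with no conversion. Although Aplnr-CreER mostly labels gCap cells, about one labeled cell in twenty-five lies in a vein or artery, large ones included. I can't just subtract that number, because sections may miss the smallest vessels and the composition of the sort hasn't been measured. Nor would cells expressing both Gpihbp1 and venous genes prove a transition, since labeled venules already do that.

I'll add a cohort harvested shortly after tamoxifen, and compare the labeled fraction of vein endothelium at the two times. Both sorts will be described as gCap-enriched. To separate their components, I'll pilot CD157⁺ and CD157⁻ Kit-high gates, and use them only if Slc6a2 and Amigo2 concentrate in the first and are depleted from the second.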